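"The inactive control killed the cells, so the inhibitor must kill nonspecifically." That inference fails for the kinase inhibitor IPA-3. In some leukaemia lines its control compound, PIR3.5, is the more lethal of the two, for unknown reasons, and so says nothing about how IPA-3 kills.

Microscopists risk a related error when they recruit a lipid-destroying enzyme to a membrane anchor to see whether a protein falls off. The anchor alone can reduce that protein's membrane binding, by an unexplained route, possibly making the lipid seem unimportant. Each field has trusted a component that moves the readout by itself.

**Apply it**

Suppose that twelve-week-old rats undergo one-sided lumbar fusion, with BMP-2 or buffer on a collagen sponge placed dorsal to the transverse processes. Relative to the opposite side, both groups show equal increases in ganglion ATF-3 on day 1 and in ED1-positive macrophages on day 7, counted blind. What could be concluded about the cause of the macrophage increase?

The only operated control contains a supposedly passive material. If such a material is active, its effect is mistaken for background.

| Case | Assumed passive | Possible misreading |
|---|---|---|
| Inhibitor | PIR3.5 | Killing is off-target |
| Membrane | Anchor | The lipid hardly matters |
| Fusion | Buffer sponge | Surgery explains everything |

The anchor is the closer match, because it is present in both arms. Whereas a toxic PIR3.5 is set aside as a baseline, the sponge group is kept and needs a control of its own.

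You can conclude only that macrophages rose in both implanted groups, with no detectable addition from BMP-2. The soaked sponge is a likely contributor, because it can recruit macrophages to ganglia and nerves that it probably does not touch. Surgery alone can raise ATF-3 equally with fewer macrophages, so neither that marker nor the unoperated side separates the causes. To separate them, add the same operation without an implant, and subtract its day-7 ED1 count per area from the buffer group's, in both ganglion and nerve.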